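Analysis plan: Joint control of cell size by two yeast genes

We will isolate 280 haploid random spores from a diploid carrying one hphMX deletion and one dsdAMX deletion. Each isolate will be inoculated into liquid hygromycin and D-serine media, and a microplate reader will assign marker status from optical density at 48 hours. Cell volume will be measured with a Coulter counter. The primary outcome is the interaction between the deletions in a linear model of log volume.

The natural first choice is to accept the density calls once parental wells and segregation ratios look right. However, D-serine calls can be much less reliable than antibiotic calls, parents do not represent every background, and opposite errors cancel in ratios. Miscalls could dilute or create our interaction.

We will therefore PCR-type every isolate at the dsdAMX locus, using flanking, cassette and native-gene primers that distinguish alleles by product size. Conflicts will be retested from single colonies, and only resolved genotypes modeled. Because error rates are poorly established, we will report our own.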